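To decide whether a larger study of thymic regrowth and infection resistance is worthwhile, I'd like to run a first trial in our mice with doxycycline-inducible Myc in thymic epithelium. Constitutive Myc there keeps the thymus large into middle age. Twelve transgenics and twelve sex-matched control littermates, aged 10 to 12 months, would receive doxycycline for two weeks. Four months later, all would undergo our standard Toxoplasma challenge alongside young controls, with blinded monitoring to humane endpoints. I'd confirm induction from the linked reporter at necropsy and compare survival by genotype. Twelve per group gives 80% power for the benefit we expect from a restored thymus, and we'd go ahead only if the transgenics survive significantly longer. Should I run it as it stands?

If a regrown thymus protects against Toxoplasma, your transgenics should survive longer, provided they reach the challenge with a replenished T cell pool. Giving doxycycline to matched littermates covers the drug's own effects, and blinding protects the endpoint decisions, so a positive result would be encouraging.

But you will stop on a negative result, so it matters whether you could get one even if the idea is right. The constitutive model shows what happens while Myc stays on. It starts with a thymus that has never shrunk, whereas yours must recover after most of a year of involution. Some mice might manage that and others not, in which case your survival curve would blend protected animals with ones no better off than controls.

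Whether this really occurs is beyond what your description can settle, but the experimental evidence, slim as it is, says it does. Expect perhaps a third to regrow, with the reporter looking much the same in those that fail. Nobody has established why. About four responders would give you little chance of significance, and a positive reporter would then encourage the mistaken conclusion that restoration doesn't help. Weighing the thymus afterwards would not rescue you, because the infection makes it waste away.

So don't run it in this form. Put around forty transgenics through induction to have a reasonable prospect of twelve responders. Shortly before challenge, use ultrasound, validated against cellularity in uninfected mice, to find out which ones have regrown and whether that rate holds for your line. Keep enlarged transgenics, unenlarged transgenics and littermates separate in the analysis, with the monitors blind to the scans, and go ahead with the larger study if the enlarged group shows the survival advantage.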